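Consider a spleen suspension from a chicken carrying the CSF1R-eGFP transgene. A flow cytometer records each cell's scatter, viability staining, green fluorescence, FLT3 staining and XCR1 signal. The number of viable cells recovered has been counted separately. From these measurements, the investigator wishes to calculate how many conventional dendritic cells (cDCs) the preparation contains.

Splenic cDCs with equal surface CSF1R do not all express the reporter. If there are N cDCs and a fraction q are eGFP-negative or low, selecting green cells returns N × (1 − q). Because q is roughly 0.2, about a fifth vanish.

However, q is too poorly established to serve as a fixed correction, so remove it from the calculation. Gate FLT3-high XCR1-positive events directly from all live singlets. Then N = (gated events ÷ live singlet events) × viable cells recovered. Inspecting eGFP within that gate afterwards gives each bird's own q.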